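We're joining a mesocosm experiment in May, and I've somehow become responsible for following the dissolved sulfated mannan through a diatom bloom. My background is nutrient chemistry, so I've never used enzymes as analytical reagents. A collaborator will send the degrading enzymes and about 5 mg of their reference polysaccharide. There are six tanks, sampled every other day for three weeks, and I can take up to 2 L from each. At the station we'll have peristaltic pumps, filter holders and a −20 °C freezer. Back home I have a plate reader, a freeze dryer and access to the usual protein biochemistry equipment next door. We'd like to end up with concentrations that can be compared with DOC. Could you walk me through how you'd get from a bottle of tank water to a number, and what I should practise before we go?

I'd purify the mannan by anion exchange, digest it completely and measure the released sugar against your reference. The enzymes can fail entirely on merely concentrated, desalted exudate, possibly because other sulfated glycans inhibit them.

1. Filter 1 L gently through combusted GF/F, saving acidified filtrate for DOC. Freeze the rest unacidified with headspace, plus a backup if possible. Allow space for about 66 samples and seawater blanks.
2. Load onto anion exchange cartridges, at the station if freezer space is short. Wash with 1.35 M NaCl and elute with 2.5 M. Dialyse at about 3 kDa, freeze-dry, and dissolve in 1 mL of assay buffer.
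3. Digest 50 µL portions overnight using your collaborator's conditions, typically endo-sulfatase, endo-mannanase and GH92 mannosidase at 0.01 to 0.1 mg/mL in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts for calcium. Include no-enzyme, enzyme-only and spiked controls. A negative with poor spike recovery is inconclusive and needs further purification.
4. Measure reducing sugar with PAHBAH, heating for about 10 minutes near 100 °C and reading at 410 nm. Subtract blanks and calibrate against identically digested reference, roughly 5 to 200 µg/mL. The product is mostly mannose-6-sulfate, so a mannose kit would need an additional exo-acting sulfatase.
5. Divide by the concentration factor and fractional recovery. Multiply µg/L by the reference's carbon mass fraction and divide by 12 for µmol C/L. Ask for that fraction, since sulfate lowers it considerably.

Before May, aliquot the reference at 1 mg/mL and the enzymes for single use. Practise the standard curve, confirm that doubling the enzyme adds no signal, then process triplicate litres of seawater with and without 100 µg of reference. Aim for consistent recovery around 80%. Repeat with bloom water or spent diatom medium, since clean seawater may not reveal inhibition. The salt steps may need adjusting for your resin and species, so locate the mannose-rich fractions by acid hydrolysis. Differently structured mannans may escape the assay.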